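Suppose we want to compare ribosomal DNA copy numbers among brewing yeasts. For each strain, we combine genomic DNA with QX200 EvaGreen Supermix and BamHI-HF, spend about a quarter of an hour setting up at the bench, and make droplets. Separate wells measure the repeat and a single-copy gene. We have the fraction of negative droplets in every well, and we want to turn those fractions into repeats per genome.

Droplet counts arise from whole DNA molecules being distributed at random. With a negative fraction f, the mean number of target-bearing molecules per droplet is −ln(f). If a haploid genome's N repeats lie on K fragments, the dilution-corrected ratio to the reference therefore estimates K. It reaches N only when every repeat travels separately.

Two requirements follow. First, the enzyme must have a site between successive amplicons and none within them, so check each strain's map. Second, it must actually cut. BamHI-HF can leave DNA largely intact in this supermix at room temperature, making K much smaller than N.

Since counts alone cannot distinguish few repeats from linked repeats, inspect the DNA. Prepare 22 µL reactions containing 1× supermix, 5.5 U of enzyme and 140 ng of DNA. Hold one at room temperature and another at 37 °C for 15 minutes. Run a gel alongside uncut DNA and a conventional digest, and adopt the condition matching that digest, probably 37 °C.

The size of the bias is not established, and a smear cannot prove that K equals N, so confirm the ratio with predigested DNA.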